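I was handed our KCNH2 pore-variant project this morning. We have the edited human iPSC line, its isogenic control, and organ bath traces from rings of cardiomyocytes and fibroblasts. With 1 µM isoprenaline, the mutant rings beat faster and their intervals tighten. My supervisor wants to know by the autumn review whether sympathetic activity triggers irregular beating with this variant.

Writing "no sympathetic trigger" today could give us a false negative. The variant may make sympathetic neurons hyperactive, and isoprenaline skips their firing, local release and co-transmitters. I need to stimulate mutant nerves on the muscle, which means about twelve weeks.

I'll embed 250,000 iPSCs in 50 µL of 1 mg/mL collagen, in Neurobasal-A with B27, N2 and ascorbate. Days 0–5 get 10 µM SB431542, 100 nM LDN193189, 3 µM CHIR99021 and 10 µM DAPT. I'll add 100 nM retinoic acid on days 3–10, 10 ng/mL BMP4 on 3–15, 10 ng/mL FGF2 on 10–15, 5 ng/mL TGFβ1 on 10–28 and 2.5 µM DAPT on 15–28, then confirm PHOX2B, TH and DBH.

Each day-40 organoid goes between the arms of a four-week ring (80% cardiomyocytes, 20% fibroblasts) for six weeks in equal parts neural and cardiac media. I want all-control, all-mutant and control-muscle/mutant-neuron tissues, the last to isolate the nerves' contribution. Around a third may not respond, so I'll cast extras and report nonresponders.

The challenge matters most. I'll titrate calcium to half-maximal contraction, record baseline, and add 100 nM atropine because cholinergic neurons are present too. Then I'll add 30 µM nicotine while recording and analyze the first 30 seconds, before the effect can fade. I'll compare interval standard deviations with baseline and across genotypes, reading traces to separate extra beats from smooth acceleration. Coupled controls should speed up by somewhat under half, reversibly with propranolol.

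Separate runs will cover 1 µM isoprenaline, 1 µM propranolol pretreatment, and 50 µM mexiletine before repeat nicotine. Irregularity despite propranolol won't clear the neurons. Mexiletine may suppress it, but acts on both cell types and exceeds clinical levels here.

I also need nicotine on neuron-free mutant rings, repeat nicotine without mexiletine to check desensitization, and voltage recordings before claiming afterdepolarizations. The evidence is genetically narrow, so our variant could behave differently.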